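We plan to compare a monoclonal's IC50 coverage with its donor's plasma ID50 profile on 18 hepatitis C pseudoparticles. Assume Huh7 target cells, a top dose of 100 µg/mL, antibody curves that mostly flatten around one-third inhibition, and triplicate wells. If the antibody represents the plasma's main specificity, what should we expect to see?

**Best answer:** Your readout demands a minimum effect before anything counts, so authentic but small effects will be filed as failures. Cell engineers meet this when selecting for extra CRY1 repressor: working clones can have less total protein, possibly through feedback.

Your flattened curves are those clones. They won't yield IC50 values, so expect an apparent mismatch even if you're right.

In HIV-1, low plateaus can conceal a specificity shared with plasma. For hepatitis C, treat that as a possibility to check. Score the whole panel at absolute 20% inhibition (IC20), provided that an irrelevant antibody never reaches it and weak neutralizers don't become broad. If your hypothesis holds, sensitive strains should overlap and IC20 should correlate negatively with ID50.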